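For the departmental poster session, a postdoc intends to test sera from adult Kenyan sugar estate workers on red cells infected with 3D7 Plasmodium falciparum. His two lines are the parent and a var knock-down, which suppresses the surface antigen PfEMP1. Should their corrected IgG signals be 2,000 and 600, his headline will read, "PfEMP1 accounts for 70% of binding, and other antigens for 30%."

The headline rests on one baseline. In 3D7, deleting the PfEMP1 trafficking protein SBP1 leaves only about half the immune IgG binding that var knock-down does, probably because knock-downs retain some PfEMP1.

Lacking that knockout, he should expose both lines to 10 µg/mL TPCK-treated trypsin for 15 minutes at 37 °C, add inhibitor, wash, and stain beside untreated cells. Parental binding must fall for the test to count. If the treated knock-down's corrected signal, T, is under 600, the poster should give a range from 70% to 100 × (2,000 − T)/2,000 percent.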